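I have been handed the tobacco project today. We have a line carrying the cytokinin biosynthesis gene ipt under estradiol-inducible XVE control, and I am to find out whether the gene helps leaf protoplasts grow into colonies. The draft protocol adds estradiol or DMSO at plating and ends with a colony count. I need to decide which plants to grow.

I need wild type too. A little cytokinin goes a long way, so XVE leakage could give my DMSO wells the whole benefit, and induction would then look useless. I'll plate both genotypes at equal density and compare them directly under each treatment: untreated, vehicle, and 0.1, 1 and 5 µM estradiol. If the line wins without inducer, I'll check its transcript level and an independent line. I'll also find when divisions begin and induce separate wells just beforehand, since that may work better than inducing at plating.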